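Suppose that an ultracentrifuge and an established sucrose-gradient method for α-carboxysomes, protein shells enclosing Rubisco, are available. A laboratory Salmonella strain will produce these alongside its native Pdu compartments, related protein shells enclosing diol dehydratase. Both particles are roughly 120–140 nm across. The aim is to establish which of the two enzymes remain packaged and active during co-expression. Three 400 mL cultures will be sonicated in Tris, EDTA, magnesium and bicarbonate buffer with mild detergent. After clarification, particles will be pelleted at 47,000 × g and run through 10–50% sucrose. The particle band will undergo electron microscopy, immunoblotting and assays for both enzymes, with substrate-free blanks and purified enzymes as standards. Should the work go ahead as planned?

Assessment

Two protein particles of 120–140 nm should both pellet at 47,000 × g and may well overlap in sucrose. That would matter for deciding which shell holds which enzyme, but the aim is only to learn whether each remains packaged and active. Free enzymes sediment far more slowly and should mostly stay out of the band, while microscopy should reveal gross aggregation. Neither overlap nor carryover worries me much.

The buffer gives me more pause, because it was tailored to carboxysomes. Magnesium and bicarbonate keep Rubisco carbamylated and ready to work. Diol dehydratase has different needs: it is stabilized by 1,2-propanediol and potassium, and without substrate it tends to dissociate into components and lose activity. Neither is in this buffer. The Pdu shell lets propanediol through, so any carried over from the culture will wash out during pelleting and hours in the gradient. One enzyme would therefore be protected throughout, while the other could decay.

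Sonication and detergent might widen that difference. Mild detergent should be tolerated, since neither shell contains lipid, but I cannot assume that Pdu shells survive this handling as well as the sturdy α-carboxysome does. Any leakage would weaken the dehydratase immunoblot signal too.

Would the controls expose such losses? Blanks measure background, and purified standards show that the assays work, but neither has passed through the preparation. A band with active Rubisco and little active dehydratase could thus be read as carboxysomes disrupting Pdu compartments inside the cell, when the damage happened after lysis. I consider that a substantial risk, although I am unsure how large the loss would be.

I would proceed only with two changes. First, keep 1,2-propanediol and potassium chloride in the lysis, resuspension and gradient solutions, removing the diol from assay aliquots just before use so the blanks remain substrate-free. Second, process a Pdu-only culture identically, and attribute any dehydratase loss to co-expression only if that control yields intact, active particles.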